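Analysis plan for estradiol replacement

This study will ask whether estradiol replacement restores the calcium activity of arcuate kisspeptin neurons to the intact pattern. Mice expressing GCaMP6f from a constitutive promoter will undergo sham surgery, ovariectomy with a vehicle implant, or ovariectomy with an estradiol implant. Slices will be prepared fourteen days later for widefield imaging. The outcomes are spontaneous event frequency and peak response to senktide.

Acquisition settings will be finalized only after all three arms have been piloted with maximal stimulation. Ovariectomized tissue may have severalfold greater resting fluorescence without more baseline events or detectably more indicator. Settings based on shams could truncate its responses and understate the effect of replacement. Evidence for the brightening is sparse, and reversal by estradiol will be tested rather than assumed.

Each slice will first be imaged at a common intensity that avoids saturation. Should event recording require different intensities, baseline histograms will be matched through illumination alone, with an initial 90th percentile below approximately 30% of camera capacity. Delivered power will be measured, allowing brightness to be approximated as (fluorescence − camera offset)/(power × exposure).

Quality checks will cover peak saturation, baseline matching and bleaching. Events will be expressed as (F − F0)/F0, where F0 denotes resting fluorescence, with thresholds proportional to each cell's noise. Models will nest cells within slices and animals. Amplitudes will be interpreted alongside resting brightness, which will not itself be taken as proof of altered calcium.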